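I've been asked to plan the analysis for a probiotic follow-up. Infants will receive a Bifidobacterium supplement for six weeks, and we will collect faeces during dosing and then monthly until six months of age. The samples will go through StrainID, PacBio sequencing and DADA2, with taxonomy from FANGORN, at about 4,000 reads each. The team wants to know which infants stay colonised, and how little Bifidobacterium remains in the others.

My first job is to put a mock community containing our probiotic strain and other relevant bifidobacteria through the entire workflow, in duplicate. Without it, I would be tempted to turn zero out of 4,000 into less than 3/4,000, or 0.075%. But long 16S-ITS-23S profiling can lose a major genus entirely while picking it up elsewhere. Positives during dosing wouldn't protect me from calling a well-colonised baby cleared. The finding is unreplicated in its original form and results are mixed across labs, so I need to see how ours performs.

Next I'll align the mock reads to the known sequences, once before filtering and once after, and go through the unassigned reads. I'll count it as a pass only if each member lands near its expected level in both final profiles.

If a genus is in the raw reads and then disappears, I'll fix the pipeline and repeat the check. If it never reaches the raw reads, reanalysis can't bring it back. I would then need an independent assay, shown to detect it in the mock, to confirm absences in the infants.

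I'll also reserve material for bead-beating and short-read V3–V4 sequencing, which recovers mock genera that the long reads miss. That will check the overall composition and every apparent loss that matters to our conclusions. Blanks must go alongside, because this assay collects more background. Its own detection limit hasn't been pinned down, so any numerical ceiling from this follow-up will have to come from targeted qPCR.

My reporting rule is settled. With a passing mock, I'll use 3/N, allowing for some PCR bias, for the strains that it contains. If the mock fails, or we can't include our target, the entry will read "not detected by this workflow", with no ceiling until an independent assay backs one.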